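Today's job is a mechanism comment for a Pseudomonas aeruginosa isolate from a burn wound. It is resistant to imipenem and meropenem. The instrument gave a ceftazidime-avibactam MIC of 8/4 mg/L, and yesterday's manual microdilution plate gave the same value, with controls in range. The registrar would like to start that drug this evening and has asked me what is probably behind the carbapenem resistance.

Two matching MICs feel convincing, but both came from media that may be too low in zinc for an active VIM or NDM to produce resistance. My controls would not show that. I therefore cannot exclude class B, and I will request a lateral flow assay or PCR covering VIM, NDM and IMP before the first dose. A positive means phoning the registrar to flag the susceptible result as unreliable. If PCR finds a gene, I will check for EDTA-inhibited meropenem inactivation before suspecting the medium, because the gene might be defective.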